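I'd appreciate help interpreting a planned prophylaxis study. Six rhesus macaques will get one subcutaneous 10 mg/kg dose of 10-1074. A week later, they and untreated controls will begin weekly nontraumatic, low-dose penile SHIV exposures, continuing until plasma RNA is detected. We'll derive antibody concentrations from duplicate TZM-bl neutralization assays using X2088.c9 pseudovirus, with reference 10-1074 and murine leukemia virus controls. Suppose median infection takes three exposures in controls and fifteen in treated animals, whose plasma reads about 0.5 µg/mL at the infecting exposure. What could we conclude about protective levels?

Your concentration estimate depends on the neutralization coming from 10-1074, so I considered whether repeated exposures could induce the macaques' own antibodies. To matter, these would have to neutralize the heterologous X2088.c9 envelope about as well as the remaining drug. Small inocula on intact mucosa are very unlikely to achieve that, since even established infection generally takes months or longer to generate breadth. Your murine leukemia virus control separately covers nonspecific inhibition.

Timing adds modest uncertainty, because RNA appears a week or so after acquisition. Falling from roughly 100 µg/mL to 0.5 over fifteen weeks implies a half-life near two weeks, so misdating infection by one exposure changes the estimate only about 1.4-fold. Controls also need about three exposures, so protection could have faded a couple of weeks before breakthrough, at roughly 1 µg/mL. Neither explains a twelve-week delay.

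You could conclude that one dose substantially protects against penile acquisition of this SHIV, with protection persisting to low plasma concentrations, roughly 1 µg/mL, and breakthrough typically occurring around 0.5 µg/mL. Report 0.5 as the median breakthrough concentration with its range, bearing in mind that reliable protection needs a margin above it and that less sensitive viruses would require more.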